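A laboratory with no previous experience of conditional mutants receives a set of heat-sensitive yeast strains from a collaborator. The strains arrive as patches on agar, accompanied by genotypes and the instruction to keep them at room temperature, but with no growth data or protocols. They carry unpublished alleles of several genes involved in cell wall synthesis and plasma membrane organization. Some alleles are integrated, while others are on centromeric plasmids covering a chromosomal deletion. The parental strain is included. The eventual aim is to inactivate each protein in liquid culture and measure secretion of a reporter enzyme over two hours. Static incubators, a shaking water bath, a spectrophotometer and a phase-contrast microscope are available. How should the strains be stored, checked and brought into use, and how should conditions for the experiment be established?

Freeze everything first, then establish conditions for each allele.

1. Grow the patches at 23 to 25°C and freeze in 15% glycerol at -80°C. Use YPD for integrated alleles and selective medium for plasmid strains.
2. Streak for single colonies, check markers and confirm that no wild-type covering plasmid remains. Ask the collaborator for any known temperatures.
3. Spot tenfold dilutions of two or three isolates beside the parent at 25, 30, 35 and 37°C, checking the actual incubator temperatures. Score after two to three days and freeze verified isolates. An allele affecting lipid binding can fail at 35°C yet grow at 37°C, possibly because heat raises the membrane lipid PI(4,5)P2, so keep and retest any such strain. Sick strains may need 1 M sorbitol, although it can mask temperature sensitivity.
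4. Shift cultures at OD600 0.2 to 0.4 to the shaking bath, starting with the temperature where each allele grew worst (37°C if tied). Follow OD, morphology and colony formation at 25°C for three hours, since failure on plates doesn't prove rapid inactivation. Choose the mildest temperature giving a prompt defect with little lysis.
5. For the assay, try a 15 to 30 minute preshift, longer for slow alleles. Wash into prewarmed medium, induce the reporter if applicable, and sample every 30 minutes. Report secreted activity as a fraction of the total, with mutant and parent at both temperatures in matched medium (using an empty vector where needed).

Lysis in wall mutants can pass for secretion, so also assay a cytoplasmic enzyme in the supernatant. If it appears, shorten the assay or add sorbitol and recheck the phenotype.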